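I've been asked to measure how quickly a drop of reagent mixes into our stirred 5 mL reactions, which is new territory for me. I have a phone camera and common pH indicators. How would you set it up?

Film an indicator losing its colour as a drop of acid mixes in. The last coloured patch shows you the slowest region, which is much easier to judge than dye spreading.

Use your usual vial, bar and stirring speed, with 5 mL of fresh 2 mM NaOH and a drop of phenolphthalein. Add 20 µL of 1 M HCl, which is twice the amount needed for neutralisation. Keep that ratio fixed, because a larger excess makes mixing look faster. Bromothymol blue also works, going from blue to yellow. Wear eye protection.

Clamp the pipette at your normal position and height above the liquid. A fall of a few centimetres can shorten mixing as much as doubling the stirring speed, probably by carrying the drop into the circulation, though the benefit can vanish with weak stirring.

Prop the phone level with the vial against a well-lit white background, lock focus and exposure, and record at 120 or 240 frames per second. Count frames from the drop landing until the last colour disappears, then divide by the recording rate. Use the original file, since slow-motion exports can alter the timing. Expect anything from under a second to several seconds with brisk stirring, and longer with gentle stirring or surface addition.

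Do five repeats and report the mean, spread, height, speed and acid excess. Then try a speed either side, testing three heights at each speed to see what matters in your vial. If your reactions are much more viscous than water, match them with glycerol. Mixing matters mainly when the chemistry is comparably fast, so running the real reaction at two stirring speeds is a useful final check.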